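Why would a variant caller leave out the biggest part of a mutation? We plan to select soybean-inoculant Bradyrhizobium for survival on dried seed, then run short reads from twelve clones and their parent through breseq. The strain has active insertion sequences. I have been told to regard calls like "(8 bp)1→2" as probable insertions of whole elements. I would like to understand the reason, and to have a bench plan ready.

Many insertion sequences duplicate a short target and end up between its two copies. In Halobacterium, breseq can report just the duplication when a kilobase or more has been inserted. Why the element gets left out is unsettled. One possibility is that short reads cannot span it and its internal reads map to copies elsewhere. Another is that the reference lacks the repeat annotations breseq needs, in which case annotating the elements and rerunning could resolve many calls together. PCR and sequencing work either way.

The behavior is established in Halobacterium with breseq 0.27.1, and whether it extends to your organism and version is an open question. Active elements make probable insertion the right working label, although slippage also creates true short duplications. Here is the plan.

1. Call mutations in all thirteen samples and discard those present in the parent.
2. Flag new 1→2 duplications of target-site length. That means roughly 8–11 bp in Halobacterium, so adjust the range to your strain's elements.
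3. For one call, search the clipped read ends on both sides against your insertion sequences. Matches to opposite ends of an element indicate an insertion. Reads crossing both copies and both unique flanks indicate a tandem duplication.
4. For loci the reads have not settled, design flanking primers of 19–22 bases and 40–60% GC. Avoid dimers, substantial secondary structure and single-base runs over 3, and allow at most 13 bp of off-target identity by BLAST.
5. Run 50 μl reactions with AmpliTaq Gold 360 Master Mix and GC enhancer, following the package insert.
6. Size 10 μl on a 1% agarose gel. Expect an element to add around a kilobase or more to the predicted length.
7. Purify and Sanger-sequence the product to identify the element and its flanking repeat. Inserts of several kilobases may be only partly resolved.

Enter your flagged calls as probable insertions, and order primers for every one whose structure the reads leave open.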